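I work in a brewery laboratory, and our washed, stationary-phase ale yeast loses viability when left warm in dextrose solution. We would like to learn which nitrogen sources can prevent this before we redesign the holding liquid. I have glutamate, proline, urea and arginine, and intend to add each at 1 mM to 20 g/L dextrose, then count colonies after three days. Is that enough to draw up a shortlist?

That design could discard useful candidates. Your dextrose is about 110 mM, perhaps ten times what maximal killing requires. The surplus adds little death but can conceal around three logs of rescue.

Begin with unsupplemented yeast in 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose, all with 2% sorbitol. Match culture age, density, temperature and holding time. Find the smallest dose that brings survival to its floor while colonies remain countable. Expect something near 10 mM, although that figure rests on one laboratory background and ale yeast may differ.

Test every supplement at both that dose and 110 mM glucose. Use 1, 10 and 110 mM supplement, since poor nitrogen sources may need the most, but keep arginine to 1–10 mM because it can inhibit growth. Include sugar-free tubes, without rejecting additives merely for toxicity there.

Score protection as log10 of the supplemented surviving fraction over the unsupplemented one, and compare sugar levels using confidence intervals. Once you have confirmed that glucose was not exhausted, shortlist low-sugar rescuers too, noting their dose dependence.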